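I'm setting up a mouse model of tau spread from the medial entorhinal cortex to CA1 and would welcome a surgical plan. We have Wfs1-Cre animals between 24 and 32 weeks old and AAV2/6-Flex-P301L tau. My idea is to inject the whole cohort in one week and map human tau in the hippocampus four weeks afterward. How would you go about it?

Hold back the cohort until you've confirmed the depth. Use AP −4.85, ML +3.45 and, above all, DV −3.3 mm, which gives strong CA1 labeling and little in the dentate gyrus. Just 0.4 mm deeper, tau goes to the dentate and CA1 labeling drops, despite the Wfs1 driver.

Give a few mice 700 nl (about 3.3 × 10^11 genome copies/ml) plus a reporter, at either −3.3 or −3.7. Four weeks on, run HT7, Wfs1 and reelin stains and human MAPT in situ hybridization. The latter catches direct expression in CA1, which has its own Cre. You want a clear injection-site signal and mRNA in only about one of every twenty tau-positive CA1 cells.

Is the shallower injection certain to work? The preference holds for your ages, vector and timing, but a needle can miss, and tau will also appear in subiculum, cortex and thalamus. If you see dentate tau from Wfs1-positive source cells, check and correct placement. With Wfs1-negative sources, test driver and vector specificity first. If CA1 is labeled, the dentate mostly spared and the mRNA rare, go ahead at −3.3.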